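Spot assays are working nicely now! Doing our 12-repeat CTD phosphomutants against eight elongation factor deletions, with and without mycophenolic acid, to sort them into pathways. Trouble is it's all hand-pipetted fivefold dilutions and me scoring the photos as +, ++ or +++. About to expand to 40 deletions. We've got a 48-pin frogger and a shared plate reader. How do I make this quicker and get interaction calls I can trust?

I'd switch to liquid growth curves for the calls and keep frogged spots for confirming hits. Before expanding, make sure every deletion is also paired with an unsubstituted 12-repeat CTD. Truncation itself sensitizes cells, so that is your reference for phosphosite effects. Include full-length wild type too, and order full-length phosphomutants now. A short array can make mutations in one pathway look synergistic even when its controls look normal. How often is unclear, so retest key hits at both lengths, with matched singles, and assign pathways from the full-length results.

Dilute overnight cultures to OD600 0.05 in 150 µl and read every 15 minutes at 30 °C with shaking for 24 to 48 hours. Use three independent transformants on different days, randomize positions, fill edge wells with medium and put references on every plate. Pilot mycophenolic acid at about 5 to 50 µg/ml in guanine-free synthetic medium, choosing a dose that slows the reference by 20 to 30%.

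Normalize growth rates to the unsubstituted strain of the same CTD length, then score each interaction as the double's fitness minus the product of the singles, separately with and without drug. Call hits at 5% FDR with an effect beyond roughly 0.1, and cluster the profiles into provisional pathways.

If reader time is tight, make dilutions with a multichannel and frog eight strains by six dilutions, or pin single-dilution arrays, scan at fixed times and quantify in ImageJ. Rerun your original eight deletions first as a benchmark, and shuffle strains fresh, since sick ones quickly collect suppressors.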